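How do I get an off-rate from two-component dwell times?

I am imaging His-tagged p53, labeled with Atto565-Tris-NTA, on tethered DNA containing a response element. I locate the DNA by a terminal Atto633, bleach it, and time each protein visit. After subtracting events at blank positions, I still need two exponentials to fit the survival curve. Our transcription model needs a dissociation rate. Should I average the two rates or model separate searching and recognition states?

Before doing either, establish that both components come from binding to DNA. Atto633 has been reported to attract Atto565-Tris-NTA. Visits to the dye would enter your survival curve but never appear at blank positions, and bleaching leaves a product that might also be sticky. Fitting cannot tell you what the protein was holding on to.

Repeat the measurement with a removable dye:

1. Place a restriction site found nowhere else in the template about six bases from the labeled primer's 5′ end, well clear of the response element. Biotinylate the other primer.
2. Find a digestion time at which spot loss plateaus, alongside a no-enzyme control.
3. Map DNA and fiducial beads with minimal bleaching, then digest with the lasers off.
4. Flush thoroughly, correct drift, and reject positions that remain fluorescent.
5. Start recording, inject p53, and time visits at the remaining coordinates.

The evidence covers one dye pair on one surface and gives no lifetimes, so either component could be genuine. Test cut and uncut DNA lacking the response element, with labeled p53 and with label alone. Base your model on the cut response-element templates, with the usual correction for bleaching of the protein's label.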